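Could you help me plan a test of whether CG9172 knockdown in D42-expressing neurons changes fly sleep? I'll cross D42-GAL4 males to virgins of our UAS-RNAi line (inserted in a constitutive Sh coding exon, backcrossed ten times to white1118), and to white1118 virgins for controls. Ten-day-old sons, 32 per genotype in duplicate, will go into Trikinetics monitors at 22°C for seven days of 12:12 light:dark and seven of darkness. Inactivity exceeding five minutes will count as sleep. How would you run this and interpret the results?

A Trikinetics monitor records beam crossings, so anything that changes movement or wakefulness will register as a change in sleep. The useful question is what these two crosses would show if CG9172 knockdown did nothing.

Sh is Shaker, an X-linked potassium channel gene whose loss causes markedly short sleep. An insertion in a constitutive coding exon is very likely to disrupt it. Sons receive their only X from their mothers, so every experimental male will be hemizygous for that insertion, while every control male will have intact Sh from white1118. Backcrossing cannot remove this difference, because the transgene being selected is itself the mutation. Shaker loss can remove several hours of daily sleep, enough to mimic a strong knockdown phenotype or conceal an increase.

A second concern is that D42 drives expression in motor neurons, and CG9172 encodes a mitochondrial complex I subunit. Weakened flies could be scored as asleep while awake. This matters if sleep appears to rise, particularly alongside reduced activity per waking minute, and can be checked with climbing tests and responses to a mechanical stimulus.

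As planned, the experimental sons will most likely sleep less in both light:dark and darkness, whether or not the RNAi works, so the difference could not be assigned to CG9172. The best remedy is an RNAi line at a characterised autosomal site such as attP2, ideally confirmed with a second hairpin. Compare knockdown sons with both driver-only and UAS-only controls in a matched background, verify knockdown, and keep the proposed monitoring schedule. If the present line must be used, add sons of RNAi virgins crossed to white1118 males, which share the disrupted Sh. A difference from those flies would indicate a knockdown effect only in a Shaker mutant background. Simply reversing the cross will not work, because the sons would then inherit no RNAi transgene.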